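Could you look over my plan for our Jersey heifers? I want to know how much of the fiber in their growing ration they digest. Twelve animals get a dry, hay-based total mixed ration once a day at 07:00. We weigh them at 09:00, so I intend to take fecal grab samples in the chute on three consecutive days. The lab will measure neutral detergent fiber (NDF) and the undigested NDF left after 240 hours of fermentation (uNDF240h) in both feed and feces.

Move collection to 15:00, eight hours after feeding. In cows fed this way, fecal uNDF240h tends to be lowest 0–4 hours after feeding and near its peak at 12 hours. Calculated fiber digestibility follows it, so your 09:00 samples would probably read low on all three days. Alternatively, average samples from 19:00 and the next 07:00 feeding, which roughly balances peak against trough. The evidence is limited and comes from lactating Holsteins, so first sample several heifers every three hours around the clock to confirm that these times approximate their daily mean.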